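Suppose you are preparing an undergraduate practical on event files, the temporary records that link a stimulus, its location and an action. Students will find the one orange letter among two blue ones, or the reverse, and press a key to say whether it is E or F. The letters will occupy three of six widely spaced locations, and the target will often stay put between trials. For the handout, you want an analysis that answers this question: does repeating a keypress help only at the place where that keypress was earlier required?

**1. Why is it not enough to compare each trial with the one before?**

In sparse colour pop-out with frequent location repeats, that comparison shows a saving of tens of milliseconds when the target stays and almost none when it moves. Students would conclude that the keypress is wholly bound to its location. However, keypresses made two or more trials earlier do help somewhat at other locations, and this comparison never examines them.

**2. What should students calculate?**

For each lag from 1 to 8, they should subtract mean reaction time when the response matches the one at that lag from mean reaction time when it differs. They should plot this benefit separately according to whether the current target's location then held the target, a distractor or nothing. For changed locations, they should obtain each participant's benefit at lag 1 and over lags 2 to 8 pooled, with class confidence intervals. A location-specific account should be kept only if both intervals rule out a meaningful benefit.

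**3. How should the class model the spread?**

Use an evidence-accumulation model with six starting points, one per location. After every trial, let earlier shifts fade and move the starting points towards the latest response, most at the target's location and less farther away. Fit this to the full sequence, along with one version that shifts all six equally and another that shifts only the target's. Keep the colour and position priming rules identical, compare AIC, and draw the predictions over the lag plot.

In this kind of search the graded version fits considerably better than either rival, though it predicts slightly too much transfer at lag 1 and too little afterwards. Its success is stronger evidence for partial transfer than for a fall with distance. Build the handout around the eight-lag plot and all three fits.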